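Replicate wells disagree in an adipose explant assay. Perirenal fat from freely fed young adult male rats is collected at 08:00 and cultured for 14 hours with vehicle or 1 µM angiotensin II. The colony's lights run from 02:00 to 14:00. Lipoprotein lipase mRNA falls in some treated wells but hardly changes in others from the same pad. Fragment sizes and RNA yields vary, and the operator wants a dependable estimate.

The usual remedy is to standardize the explants and check the RNA, and its weakness is that better handling cannot fix fat that was unresponsive when removed. That can happen after fasting, or with collection at lights-on or mid-dark, when the signal relay phospholipase C β4 is low. Here, however, 08:00 is six hours after lights-on and the donors have food. The schedule is already appropriate, so keep it and troubleshoot at the bench.

1. Cut fragments to a uniform size, mix them within each pad, and load equal masses into equal volumes of medium.
2. Dose all treated wells from one freshly prepared mix.
3. Remove the lipid layer during extraction, check RNA integrity, and reverse-transcribe equal amounts.
4. Confirm that qPCR replicates agree and that treatment does not shift the reference gene.
5. Subtract reference Ct from lipoprotein lipase Ct, and average the wells for each condition within each rat. Treated minus vehicle gives ΔΔCt, and 2^(−ΔΔCt) gives the fold change.

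Count each animal as one biological replicate.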